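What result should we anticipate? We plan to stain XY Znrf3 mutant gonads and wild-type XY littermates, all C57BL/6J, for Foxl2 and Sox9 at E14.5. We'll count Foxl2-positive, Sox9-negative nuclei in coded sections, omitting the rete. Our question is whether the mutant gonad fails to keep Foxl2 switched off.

Many would worry that C57BL/6J testes look somewhat feminised anyway, but your littermate controls share that background.

The design does resemble a risky one, in which a marker names a cell type in altered tissue and other lineages get counted under that name. In this mutant, Foxl2-positive supporting-like cells inflate granulosa counts, and they may well enter yours. But that causes an error only when the conclusion depends on cell identity. You are asking whether Foxl2 is on, and a supporting-like cell expressing it is as valid an answer as a granulosa cell.

Expect clearly more positive nuclei in mutants, and few or none in wild-type testes. Run the two-antibody stain as planned, and report Foxl2-positive, Sox9-negative nuclei per unit area for each embryo.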